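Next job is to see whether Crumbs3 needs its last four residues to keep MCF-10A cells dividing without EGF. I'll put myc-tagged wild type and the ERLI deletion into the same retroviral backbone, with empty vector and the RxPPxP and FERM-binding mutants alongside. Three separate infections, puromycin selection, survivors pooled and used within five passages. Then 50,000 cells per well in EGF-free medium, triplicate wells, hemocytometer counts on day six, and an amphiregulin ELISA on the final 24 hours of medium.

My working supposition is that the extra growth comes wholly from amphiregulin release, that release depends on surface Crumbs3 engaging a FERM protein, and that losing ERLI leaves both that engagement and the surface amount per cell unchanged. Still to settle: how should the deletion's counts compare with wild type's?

ERLI is the C-terminal PDZ-binding motif, which recruits PALS1 and Par6. The FERM-binding site is separate and lies next to the membrane. On my supposition, growth runs from surface Crumbs3 through FERM engagement to amphiregulin release, and no step needs the PDZ partners.

Could the deletion pool grow poorly just because it expresses less? That would require less Crumbs3 at the surface, and I've taken that amount as unchanged. A shared backbone and three separately infected, early-passage pools also make a chance difference from integration sites unlikely, so expression doesn't alter this prediction.

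Equal surface protein and equal FERM engagement should give equal amphiregulin release per cell, and hence equal proliferation. The ELISA should agree between the two, both per well and after dividing by cell number. The FERM-binding mutant should fall toward empty vector, while the supposition makes no prediction for RxPPxP.

The ERLI deletion's day-six counts should match wild type's within the scatter among infections, with both above empty vector.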